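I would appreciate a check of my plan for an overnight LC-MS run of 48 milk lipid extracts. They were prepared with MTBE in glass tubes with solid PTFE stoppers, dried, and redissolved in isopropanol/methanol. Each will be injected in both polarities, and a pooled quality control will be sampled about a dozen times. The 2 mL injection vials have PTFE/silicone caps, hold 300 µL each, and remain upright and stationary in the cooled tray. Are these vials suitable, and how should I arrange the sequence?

The usual choice is a PTFE/silicone cap, and its weakness is that repeated punctures fracture the PTFE and expose the backing. When MTBE is then vortexed against the damaged septum, it extracts polysiloxanes that can suppress ionization and take up fragmentation scans. Such work needs plain PTFE discs and a conical side-port needle.

Your injection vials stand still, however, with the liquid well below the cap, and the MTBE extraction was completed in other vessels. Nothing washes the punctured septa, so the usual caps are right. Their ability to reseal is useful overnight, whereas plain discs would leave an open hole for evaporation. Go ahead as follows.

1. Make sure the extracts are fully dissolved, and combine equal aliquots to make the pool before filling the injection vials.
2. Fit new PTFE/silicone caps and keep the autosampler's standard needle. Confirm that it reaches the liquid at your fill volume, using glass inserts if necessary.
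3. Load the vials upright at your method's normal tray temperature, and check that cooling does not make the extracts cloudy.
4. Inject a solvent blank and an extraction blank to record the ordinary background.
5. Condition the column with a few injections of the pool, allowing enough volume for these as well as the later checks.
6. Run the samples in random order, with a pooled injection after every eight to ten samples and at the end of each polarity.
7. Place a solvent blank after a concentrated sample to assess carryover.
8. Review retention times, internal standard areas, and the variation among pooled injections. Flag features that are also prominent in the extraction blank.

When the run finishes, replace the pierced caps on any extracts you want to keep before moving them to the freezer.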